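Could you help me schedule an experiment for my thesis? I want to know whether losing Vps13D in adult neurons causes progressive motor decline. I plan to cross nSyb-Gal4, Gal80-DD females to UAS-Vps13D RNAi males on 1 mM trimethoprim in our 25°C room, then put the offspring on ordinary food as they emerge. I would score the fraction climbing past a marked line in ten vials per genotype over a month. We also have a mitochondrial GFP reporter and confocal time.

Make one change before you start: raise the crosses at 18°C, still on the drug. In your 25°C room, Gal80-DD will only partly repress nSyb-Gal4. Larval motoneurons will develop mitophagy defects and the adults will emerge as poor climbers, so your curve would begin with developmental damage. Nearly all the pupae will eclose, giving you no warning. Cooling lowers the driver's output and makes repression much more complete.

1. Set up the Vps13D cross alongside a control RNAi cross, with the same driver, Gal80-DD and mitochondrial reporter in each.

2. Keep both on 1 mM trimethoprim at 18°C from egg laying until eclosion. Development will take about twice as long. Keep the drug in, because cooling alone leaves roughly three times as many defective motoneurons as the combination.

3. Dissect some third-instar larvae of each genotype and measure their motoneuron mitochondria. Expect mild enlargement with Vps13D RNAi even under these conditions. Your climbing assay would miss a leak this faint.

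4. Collect adults daily. Fix some brains straight away, before induction, and stain for the autophagy marker Ref(2)p. Expect some excess on day 1, probably from leak during the pupal stage.

5. Move the remaining new adults to plain food at 25°C to start the knockdown.

6. Test both genotypes for climbing on day 1, then twice weekly at the same hour. The Vps13D flies should begin level with the controls and then fall behind.

7. Stain more brains at later ages, comparing each set with its age-matched control and with the starting difference between genotypes.

In the thesis, describe the larval enlargement and the initial Ref(2)p excess as developmental, and present the loss of climbing after a normal first day as the adult-onset phenotype.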